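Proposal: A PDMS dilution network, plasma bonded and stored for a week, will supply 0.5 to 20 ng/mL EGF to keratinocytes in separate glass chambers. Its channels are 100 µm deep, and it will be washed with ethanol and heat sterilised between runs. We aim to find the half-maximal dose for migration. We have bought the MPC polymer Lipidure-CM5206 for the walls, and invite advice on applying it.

Review: This asks a film with no chemical bond to its support to endure flow and cleaning. Whether such a film stays probably depends on whether its solvent swells the support, letting chains enter and become caught.

Ethanol will tempt you because it preserves channel shape. However, PDMS coated from pure ethanol can take up protein like uncoated PDMS. Any EGF lost would inflate your apparent half-maximal dose.

Specify 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, about 71 mg per 10 mL, which gives blocking that survives your kind of cleaning. Apply it in a hood with glass and PTFE, settling a short contact time on a spare network. Dry until the dimensions recover and the mass is constant, then sterilise and rinse. Because the evidence concerns albumin, measure outlet EGF at your lowest dose, both initially and after cleaning.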